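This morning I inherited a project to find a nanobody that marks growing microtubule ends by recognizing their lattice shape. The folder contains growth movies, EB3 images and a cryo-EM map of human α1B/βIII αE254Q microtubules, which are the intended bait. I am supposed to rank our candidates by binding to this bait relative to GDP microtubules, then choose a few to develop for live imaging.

The ranking will reward whatever shape I present, so the bait comes first. On its own, αE254Q makes curved polymer that nucleates and extends too readily. Its dimers are only about 0.8 Å longer than GDP dimers, when the best cap estimate is 1.7 Å. I could end up selecting probes for a mutant's peculiarities.

I will therefore use about one part αE254Q to four parts αE254N, at 10 µM overall in 1 mM GTP. A little Q removes N's segmented EB3 binding, but going above 30% restores curved growth. I will measure seeded plus-end growth across 5–30% Q, fit a saturating exponential, and take the fraction that reproduces our recombinant wild type.

Before screening, I want agreement on things I did not adjust, namely nucleation by turbidity, persistence length and a predominance of 13 protofilaments without glycerol. I will also check pellet composition by mass spectrometry.

This bait still holds EB3 roughly three times too tightly, so my finalists must prove themselves on dynamic wild-type ends.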